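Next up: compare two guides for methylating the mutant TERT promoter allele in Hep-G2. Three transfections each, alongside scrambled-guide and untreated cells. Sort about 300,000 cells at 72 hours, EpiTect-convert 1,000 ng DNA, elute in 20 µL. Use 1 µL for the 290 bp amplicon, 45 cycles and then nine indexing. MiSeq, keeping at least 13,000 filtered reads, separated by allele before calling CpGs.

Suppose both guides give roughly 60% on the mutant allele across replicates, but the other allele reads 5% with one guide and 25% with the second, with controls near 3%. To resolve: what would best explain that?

The first thing to settle is how many molecules those reads represent, since bisulfite fragments DNA and 45 cycles will amplify almost anything. One microlitre carries at most 50 ng, or roughly 7,500 copies of each allele. If only 1–10% remain amplifiable across 290 bp, that leaves roughly 75–750 per allele. Even at the low end, sampling error on a 25% reading is about five points per reaction. That would not give a repeatable 20-point gap over three transfections, and a severe bottleneck would also scatter the 60% values.

PCR chimeras or misassigned reads could move methylation from one allele to the other. However, both guides share the same amplicon and analysis, and both have 60% on the mutant allele available to leak across. The first guide's 5%, against a 3% background, limits that leakage to about two points. Amplification bias toward methylated templates would likewise be shared.

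Scrambled-guide cells match untreated cells, so free methyltransferase contributes little. Equal methylation of the mutant allele also argues against a large difference in delivery.

Above background, both guides add about 57 points to the mutant allele, while the other allele gains 2 points with the first guide and 22 with the second. The best explanation is that the second guide discriminates less well and recruits the methyltransferase to the wild-type promoter despite the single-base difference. Take the first guide forward.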